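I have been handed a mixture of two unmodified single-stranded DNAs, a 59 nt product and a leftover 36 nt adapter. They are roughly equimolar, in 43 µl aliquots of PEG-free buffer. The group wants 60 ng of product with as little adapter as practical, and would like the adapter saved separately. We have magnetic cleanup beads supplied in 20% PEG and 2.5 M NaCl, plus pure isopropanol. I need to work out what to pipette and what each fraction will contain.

My first instinct is that plenty of alcohol will bring down a fair share of both strands, but that would overestimate adapter binding severalfold. Binding to SPRI beads depends steeply on length. At 7.5% PEG, half recovery takes about 39% isopropanol for a strand like my product and about 48% for one like my adapter.

The concentration is therefore my main decision. At 41%, I expect roughly four-fifths of the product and a tenth of the adapter on the beads. Going lower would favor purity, and going higher would favor yield. The 23 nt gap should suffice, whereas a gap much below 20 nt would not.

Next I need volumes that hold PEG constant. With sample volume X and isopropanol percentage Q, the total is V = X/(0.625 − Q/100), so 43 µl becomes 200 µl. I add 0.375V of beads, or 75 µl, and QV/100 of isopropanol, or 82 µl. I must pipette carefully, since three percentage points can double adapter carryover. After binding, I will save the supernatant, wash the beads and elute.

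To collect the adapter, I recalculate for 54.5% using the original 43 µl. The total becomes 537.5 µl, so the supernatant needs another 126.6 µl of beads and 210.9 µl of isopropanol. Product missed in the first round will contaminate this fraction.

Required input is the amount wanted divided by fractional recovery. For the product, 60/0.8 gives 75 ng, and I will allow some extra. Any adapter target needs its own calculation.

These estimates rest on one bead formulation, and mixtures can bind differently from single oligos. I will first try each oligo alone at 38%, 41% and 44%, comparing input and eluate by fluorometry, then check the mixture by electrophoresis. If later batches involve RNA, duplexes, modified oligos or buffer containing PEG, I will recalibrate.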